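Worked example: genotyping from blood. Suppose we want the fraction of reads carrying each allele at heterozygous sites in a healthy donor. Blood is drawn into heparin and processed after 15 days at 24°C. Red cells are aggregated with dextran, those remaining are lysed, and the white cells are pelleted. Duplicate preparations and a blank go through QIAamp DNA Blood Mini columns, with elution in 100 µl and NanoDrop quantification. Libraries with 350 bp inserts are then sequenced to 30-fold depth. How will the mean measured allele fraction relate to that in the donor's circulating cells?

At a heterozygous site, each white cell carries one copy of each allele, so we expect a mean fraction of about 0.5. Could 15 days of storage change that? Many cells will die, and their nucleases will cut some DNA, lowering yield and fragment length. To shift the mean, however, cutting would have to favour one allele systematically, and it acts on both chromosome copies essentially alike. The DNA that remains will generally be far longer than the 350 bp inserts require. The measured mean will therefore match that in circulating cells, about 0.5, with individual sites scattering by roughly 0.09 (one standard deviation) from sampling 30 reads.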